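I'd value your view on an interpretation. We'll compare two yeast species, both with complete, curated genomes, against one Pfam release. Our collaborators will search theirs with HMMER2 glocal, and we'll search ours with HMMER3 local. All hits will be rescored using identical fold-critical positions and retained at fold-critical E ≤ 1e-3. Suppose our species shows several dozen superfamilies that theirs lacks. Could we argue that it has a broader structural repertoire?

Reviewers usually blame apparent absences on incomplete assemblies, which your finished genomes rule out.

The harder issue is that each group reaches the final test by a different route. Whatever decides which candidates get reported also shapes the errors among them, and errors picked for scoring well tend to score well again. An identical last step therefore doesn't guarantee an identical standard.

Your species will be represented by prefiltered, high-scoring fragments, and theirs by full-length alignments, many of them poor. You might expect rescoring to flatter HMMER2's mistakes most, since it removes penalties for forced loops. In practice HMMER3's wrong-superfamily hits look more significant, probably in part through that selection. At 1e-3, expect about half of its reported wrong hits to survive, and a distinctly smaller share of HMMER2's. Your extra superfamilies could be misassignments, although the net difference is hard to predict because HMMER2 can report more negatives overall.

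To support the claim, run both species through both programs, and give each program an empirical cutoff. Use SCOP sequences, map every superfamily to all its Pfam models, and treat the remaining hits as negatives. Locate the fold-critical E-value passing 1% of each program's reported negatives. Expect roughly 1e-6 for HMMER2 and a thousandfold stricter 1e-9 for HMMER3. Verify your values on held-out superfamilies, then see which species differences remain within each program.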